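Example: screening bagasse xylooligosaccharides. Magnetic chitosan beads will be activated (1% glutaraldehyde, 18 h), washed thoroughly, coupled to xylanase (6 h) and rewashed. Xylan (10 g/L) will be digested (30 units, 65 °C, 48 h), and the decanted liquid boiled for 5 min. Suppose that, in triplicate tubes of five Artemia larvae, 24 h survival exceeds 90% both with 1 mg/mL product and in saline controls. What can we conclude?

One thing to consider is whether glutaraldehyde from the beads could reach the larvae, since 48 hours at 65 °C gives it time to leach and brief boiling wouldn't reliably remove it. However, the beads are washed after both activation and coupling, so little free reagent should remain. More decisively, carryover would kill larvae and make the product look worse. It cannot explain good survival, so any residue was below an acutely lethal level at the dilution tested.

The other question is how much an uneventful test can exclude. With 15 larvae per condition, survival above 90% means at most one death. That is compatible with true mortality up to roughly 20–30%, so modest toxicity could be missed, but it would be very unlikely if this concentration killed half the animals. The saline controls show that the larvae and handling were sound, and 1 mg/mL is the customary upper threshold for calling a material inactive in this screen.

You can conclude that the preparation shows no appreciable acute lethality to Artemia at 1 mg/mL over 24 hours, with an LC50 above that concentration under these conditions. It passes this preliminary toxicity screen. The result applies to the digest as tested, including any residual xylan and salts, and food safety or longer-term effects would need their own evidence.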